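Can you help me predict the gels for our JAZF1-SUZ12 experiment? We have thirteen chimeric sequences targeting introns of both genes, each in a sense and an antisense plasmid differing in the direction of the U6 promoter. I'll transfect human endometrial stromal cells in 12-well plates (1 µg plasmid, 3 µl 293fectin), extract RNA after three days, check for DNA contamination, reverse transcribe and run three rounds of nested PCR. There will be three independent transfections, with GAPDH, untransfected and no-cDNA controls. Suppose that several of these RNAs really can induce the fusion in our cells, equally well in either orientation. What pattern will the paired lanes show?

Each pair shares a promoter and delivery method but produces different RNA sequences, so expression need not match. However, three rounds of nested PCR give an essentially present-or-absent readout. A severalfold difference in RNA would usually leave both lanes positive, unless induction were near the detection limit.

A larger asymmetry could arise because U6 transcription can terminate at runs of four or more Ts, and an A run in one orientation becomes a T run in the other. That could disable an individual construct and is worth checking in the sequences, but nothing given suggests it would consistently affect one orientation.

Under the stated assumption, the active sequences should give a fusion band in both sense and antisense lanes, while inactive sequences give neither. Bands should share the same size wherever splicing joins the same JAZF1 and SUZ12 exons, regardless of the intronic target. GAPDH should appear in all cell samples, and no-cDNA lanes should be blank. Untransfected lanes should lack the fusion, provided the cells have no detectable background transcript. Occasional dropouts are plausible for rare events, and band brightness will not measure efficiency. A reproducibly one-sided pair would warrant checking for full-length RNA before attributing it to orientation.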